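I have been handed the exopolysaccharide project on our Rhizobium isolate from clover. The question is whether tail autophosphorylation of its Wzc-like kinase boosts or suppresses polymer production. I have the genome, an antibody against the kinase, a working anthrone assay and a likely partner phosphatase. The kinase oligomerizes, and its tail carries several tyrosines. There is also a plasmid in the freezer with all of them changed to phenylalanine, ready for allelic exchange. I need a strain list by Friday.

The plasmid is tempting, but what would it tell me? I would be assuming that those tyrosines do nothing until phosphorylated. In this family, their hydroxyls can help tie adjacent subunits together. If phenylalanine cuts the same tie that phosphate cuts, I could see the phosphorylated phenotype and report it as the unphosphorylated one. So my first strains must keep the native tail.

I need a kinase that is present but dead, since a knockout might stop export for structural reasons. I'll locate the catalytic Walker A lysine in an alignment and make it alanine. For high phosphorylation, I'll delete the phosphatase. I could change its catalytic cysteine to serine, if it has one, but I shouldn't assume that equals a deletion. My third strain gets both mutations, and should look like the dead kinase if I have picked the true partner.

I'll run anthrone assays on isolated polymer from all three and the parent, normalized to biomass. Our colonies are too mucoid for me to spot a gain. If the dead kinase goes up and the deletion goes down, phosphorylation suppresses production. If it is the other way around, it boosts production. If both go down, I can suggest cycling, but must consider protein loss and poor ATP binding.

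I also need kinase and phosphotyrosine blots. The parent's phosphatase may wipe its signal clean, so my proof of inactivation is deletion versus double. I shouldn't discard a strain for having little kinase, since it could still overproduce.

Then the freezer plasmid gets its turn. If it matches the dead kinase, I can use it as a mimic. If not, I'll compare oligomers by size-exclusion chromatography with light scattering, including phosphatase-treated wild type in case my preparation comes out phosphorylated.

I won't predict the direction, because the precedent for reversal is slim and its mechanism inferred. My report must also say that other kinase substrates could contribute.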